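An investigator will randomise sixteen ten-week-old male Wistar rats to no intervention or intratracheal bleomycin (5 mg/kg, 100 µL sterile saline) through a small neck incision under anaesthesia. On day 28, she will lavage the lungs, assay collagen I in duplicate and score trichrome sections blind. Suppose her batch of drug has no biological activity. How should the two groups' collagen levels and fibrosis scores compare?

With inactive drug, the comparison reduces to untouched rats against rats given anaesthesia, a neck incision and 100 µL of intratracheal fluid. The question is whether that procedure could leave measurable lung scarring four weeks later.

The volume is roughly 0.3 mL/kg, or about 1% of total lung capacity, and sterile saline is absorbed within hours. Any mild inflammation should resolve within days. Raising lung collagen appreciably requires substantial alveolar injury and sustained fibroblast activity, which this exposure is unlikely to cause. The incision will scar, but in the neck and trachea, outside the tissue being assessed. Aspiration or infection could produce a focal lesion in an occasional animal, without shifting the whole group.

Surgery could also slow growth and so affect lung size or values normalised to body weight. However, the setback should last only a few days and be largely recovered by day 28.

The two groups should therefore have similar baseline collagen I levels and fibrosis scores at or near zero, differing only by ordinary animal and assay variation.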